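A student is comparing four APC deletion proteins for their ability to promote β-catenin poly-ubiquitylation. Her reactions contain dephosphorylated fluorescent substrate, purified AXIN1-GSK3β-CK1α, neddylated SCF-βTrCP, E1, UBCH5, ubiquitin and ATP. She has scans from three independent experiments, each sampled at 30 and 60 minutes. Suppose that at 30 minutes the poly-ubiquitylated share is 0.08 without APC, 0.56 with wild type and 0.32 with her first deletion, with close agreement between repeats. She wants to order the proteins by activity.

**1. Does she need different reaction conditions before ranking the proteins?**

No. A change is needed when the AXIN1-kinase complex drives extensive modification on its own. If half the substrate is converted without APC, stimulation cannot exceed twofold, and partly active proteins become hard to recognize. Partial GSK3 inhibition with CHIR-99021 then helps by lowering the APC-free reaction disproportionately. Her APC-free value, however, is only 0.08 and is reproducibly measurable. Wild type gives seven times that, with substrate to spare. She should use the data she has.

**2. How should she turn the scans into a ranking?**

She should read the β-catenin fluorescence, since a ubiquitin signal would also include free chains and modified APC. In each lane, she places the boundary just above the mono- and di-ubiquitylated species. A higher boundary could penalize active APC, which modifies more molecules but yields shorter chains. The signal above the boundary divided by the whole lane's signal is f.

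Within each experiment, she calculates [f(deletion) − f(no APC)]/[f(wild type) − f(no APC)]. The first deletion scores (0.32 − 0.08)/(0.56 − 0.08) = 0.50, or half the wild-type gain. She then reports each protein's mean and spread over the three experiments, grouping those she cannot distinguish.

**3. What should she verify before drawing conclusions?**

A reaction containing kinase-dead GSK3β, or lacking the AXIN1-kinase complex, should show that the smear depends on phosphorylation. A phosphodegron immunoblot should follow the same pattern as ubiquitylation. She should also score her 60-minute samples to see whether the order holds, allowing for smaller gaps as substrate runs down. Finally, her claims should concern the purified system, because a deletion that scores normally here could still fail in cells, where other factors matter.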